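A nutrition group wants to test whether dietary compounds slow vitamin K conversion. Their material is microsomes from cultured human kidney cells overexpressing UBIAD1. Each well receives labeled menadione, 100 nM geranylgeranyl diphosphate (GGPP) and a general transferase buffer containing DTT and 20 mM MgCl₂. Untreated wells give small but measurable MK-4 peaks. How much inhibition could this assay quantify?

An inhibitor removing fraction i leaves signal S(1 − i). With quantification limit Q, the largest measurable inhibition is therefore 1 − Q/S.

However, S = S₀(1 − L), where S₀ is the unsupplemented signal and L is the fraction lost to magnesium. In insect-cell microsomes, added magnesium helps human UBIAD1 use geranyl and farnesyl donors but suppresses GGPP use. Omitting it could thus widen your range.

Findings vary between laboratories, so test your membranes with 0, 0.1, 1, 10 and 30 mM MgCl₂. Calculate L = 1 − S/S₀, supplement only where L is negative, and recheck pH.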